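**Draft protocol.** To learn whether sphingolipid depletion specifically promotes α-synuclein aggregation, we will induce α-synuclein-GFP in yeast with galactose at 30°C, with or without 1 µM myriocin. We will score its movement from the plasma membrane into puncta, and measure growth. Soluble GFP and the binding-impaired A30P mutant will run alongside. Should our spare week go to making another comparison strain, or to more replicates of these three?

**Comments.** Only one strain sends much protein to the structure being disturbed. Getting material to a place has consequences of its own, and when controls skip that journey, the consequences are credited to the material's identity.

Fly researchers face a similar problem of baselines. Flies carrying certain empty genetic drivers, with no target neurons activated, can prefer red light for unknown reasons. Without that control, neutral neurons seem to cause attraction.

Here the unmatched burden is membrane cargo, so α-synuclein will look more special than it is, however many replicates you add. When sphingolipid synthesis is blocked, even inert GFP anchored to the plasma membrane forms puncta and can impair growth, while soluble GFP stays diffuse. Spend the week making that strain.

1. Fuse the last nine residues of Ras2 to GFP's extreme C terminus, keeping the same vector and promoter.
2. Confirm that in untreated cells it reaches the plasma membrane, is harmless, and roughly matches α-synuclein in abundance.
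3. Treat all four strains, scoring puncta at six hours and growth at three days.
4. Compare α-synuclein with anchored GFP on each readout separately, and regard only its excess response as possibly specific.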